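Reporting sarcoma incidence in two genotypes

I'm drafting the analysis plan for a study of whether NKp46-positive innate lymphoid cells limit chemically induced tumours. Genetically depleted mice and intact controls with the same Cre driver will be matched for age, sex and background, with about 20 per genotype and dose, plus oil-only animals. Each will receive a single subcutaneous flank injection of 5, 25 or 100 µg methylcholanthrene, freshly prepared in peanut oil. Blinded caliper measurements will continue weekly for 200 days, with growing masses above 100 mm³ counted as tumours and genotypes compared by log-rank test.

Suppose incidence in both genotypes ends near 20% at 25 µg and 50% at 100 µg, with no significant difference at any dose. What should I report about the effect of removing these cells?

Calipers respond to any lump, so I first wonder whether oil depots or inflammatory nodules could dilute a real difference. They would have to keep growing beyond 100 mm³ in several mice, which is unlikely, and the oil-only animals would expose a vehicle reaction. The counted masses should overwhelmingly be tumours.

Next I ask whether this assay could reveal lost surveillance at all. It would struggle if the carcinogen gave almost no tumours, or overwhelmed every animal regardless of immunity. Here, control incidence rises from 20% to 50% with dose, so the carcinogen works and there is ample room for depleted mice to develop more tumours. Weekly measurements also allow earlier onset to register. A known susceptible immunodeficient group would demonstrate sensitivity directly, but nothing in these numbers suggests a failed assay. If the cells offered no protection, I would expect just these similar, dose-dependent incidences.

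How large an effect could remain hidden? The two upper doses yield about 28 tumours across both genotypes. For a hazard ratio near one, that gives a rough 95% interval of 0.5 to 2.1 in a dose-stratified analysis. A threefold increase in hazard would therefore be hard to reconcile with the result, while a 50% increase could easily be missed. The 5 µg groups will probably contribute few events.

I would report that genetic depletion of NKp46-positive cells did not detectably increase methylcholanthrene-induced tumour incidence over 200 days at the doses tested. I would give the counts, tumour-free survival curves and hazard ratio with its interval, alongside the measured extent of depletion. The result argues against a large, non-redundant protective role in this model, while leaving a modest effect possible.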